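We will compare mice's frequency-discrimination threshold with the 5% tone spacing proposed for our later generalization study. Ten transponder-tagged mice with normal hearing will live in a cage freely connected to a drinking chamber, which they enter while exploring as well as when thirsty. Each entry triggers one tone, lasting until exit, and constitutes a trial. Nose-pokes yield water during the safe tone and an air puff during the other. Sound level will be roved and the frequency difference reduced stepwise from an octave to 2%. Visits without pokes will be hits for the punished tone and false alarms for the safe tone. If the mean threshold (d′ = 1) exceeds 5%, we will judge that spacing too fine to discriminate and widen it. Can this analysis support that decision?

The decision requires d′ to reflect how well the mice distinguish the tones. Roving the level removes loudness as a dependable cue, transponders assign visits to individuals, and starting at an octave shows whether the task has been learned. The air puff may make mice cautious, but a simple shift in criterion is what d′ is designed to accommodate.

Chamber entry, however, starts a trial whether or not the mouse wants water. An exploring mouse may leave without poking whichever tone plays, scoring a hit on a punished trial and a false alarm on a safe one. This might appear to cancel, but mixing in trials whose outcome is independent of the tone is different from shifting a criterion.

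Suppose that thirsty mice at 5% spacing withhold on 77% of punished trials and 23% of safe trials, giving a d′ of about 1.5. If half of all visits are exploratory and contain no poke, the recorded rates become 88.5% and 61.5%. The calculated d′ is then about 1.20 minus 0.29, or 0.9. A discriminable spacing has failed the test without any change in hearing.

Good performance at an octave would not exclude this. With the same mixture, underlying rates of 99% and 1% still give a d′ near 2.6, so the curve would look convincing while crossing 1 at too large a separation. The actual exploratory fraction is unknown, and averaging ten mice cannot remove a bias that they share. A threshold below 5% would therefore be reassuring, but one above 5%, the result that triggers widening, would be ambiguous.

The analysis as planned cannot support that decision. Trials should instead begin with a deliberate water-seeking response, such as an initiating poke at the spout before the tone, and the spacing should be judged from d′ for the subsequent choice to poke or withhold.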